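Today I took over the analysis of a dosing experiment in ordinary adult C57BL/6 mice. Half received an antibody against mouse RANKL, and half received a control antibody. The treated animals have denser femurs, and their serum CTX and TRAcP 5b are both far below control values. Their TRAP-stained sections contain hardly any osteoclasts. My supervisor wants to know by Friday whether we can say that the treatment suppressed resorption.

Is there any reason to distrust CTX here? It can mislead when a dense skeleton is packed with osteoclasts that work poorly, probably because their sheer number keeps the marker up. In that situation I would measure resorption in culture, since even dividing by TRAcP 5b can fail if the cells also secrete TRAP poorly.

These sections have hardly any osteoclasts, so there is no enlarged population to distort the reading. Blocking RANKL prevents osteoclasts from forming and surviving, and both markers have moved in the expected direction. I can take the serum at face value.

I'll check that fasting and collection times matched, and flag any values below the quantification limit. Then I'll compare CTX between groups, using the mouse as the unit and giving a confidence interval. Bone volume fraction and blinded osteoclast counts will go in the same figure. If the interval supports the drop, Friday's summary will say that treatment suppressed resorption by depleting osteoclasts. That claim needs no cultures.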